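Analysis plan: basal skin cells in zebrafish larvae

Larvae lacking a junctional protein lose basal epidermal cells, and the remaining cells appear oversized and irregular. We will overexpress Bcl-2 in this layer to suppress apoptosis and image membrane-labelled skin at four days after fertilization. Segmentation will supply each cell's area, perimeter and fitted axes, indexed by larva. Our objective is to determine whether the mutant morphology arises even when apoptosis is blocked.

Outline complexity can rise with cell area, and a survival transgene can change area by itself. Both apply to DIAP1 experiments in fly gut stem cells, on limited evidence. We will measure whether either applies to Bcl-2 in fish, since a comparison with wild type alone could then misassign transgene effects to the mutation.

We will image wild-type and mutant siblings, each with and without Bcl-2, and verify reduced apoptosis. Enlargement will count as persistent only if Bcl-2 mutants exceed Bcl-2-only siblings. Comparable enlargement will be reported as unresolved.

Form factor (4π × area/perimeter²) will be interpreted alongside aspect ratio and correlated with area within each genotype. If it depends on area, we will fit:

`form_factor ~ mutation * Bcl2 * log(area) + (1|larva)`

This permits different slopes, which subtracting a control mean would ignore. At several areas represented in every group, Bcl-2 mutants will be contrasted with Bcl-2-only larvae for persistence and with plain mutants for rescue. Cell counts and unadjusted estimates will accompany these contrasts. Conclusions will not extend to other death pathways.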